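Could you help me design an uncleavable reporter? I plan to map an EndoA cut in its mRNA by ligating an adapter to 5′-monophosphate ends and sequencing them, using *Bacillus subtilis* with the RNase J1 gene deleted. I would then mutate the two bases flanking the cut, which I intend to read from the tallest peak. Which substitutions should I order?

Your strain lacks RNase J1, and in that *B. subtilis* background EndoA peaks lie two nucleotides downstream of the cut, sometimes four or more. Ligation misses the original 5′-hydroxyl end, so you would mutate around the wrong bond. Because the offset varies, don't simply subtract two.

Locate the original end with Rend-seq, an end-enriched sequencing method that captures hydroxyl ends too. Confirm it by mapping the upstream fragment's 3′ end, using Rend-seq with dephosphorylation in a strain lacking PNPase, RNase R, RNase PH and YhaM. Order substitutions around the bond where those ends meet.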